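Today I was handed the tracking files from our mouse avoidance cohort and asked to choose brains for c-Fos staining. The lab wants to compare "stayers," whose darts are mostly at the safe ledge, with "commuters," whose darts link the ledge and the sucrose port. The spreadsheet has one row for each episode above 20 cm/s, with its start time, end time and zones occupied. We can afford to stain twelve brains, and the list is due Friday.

The selection depends on whether a ledge-only row means that the mouse stayed there, and I can't assume it does. A quarter second near this threshold is about 5 cm of travel. A mouse could leave the port slowly, sprint the last stretch and be called a stayer. I would then be sorting brains by where the animals speed up.

So I'll return to the coordinates and cut out each dart with an extra second on either side. I'll score that path as ledge, port, both or neither, keep the old label beside it, and recalculate each mouse's proportions. Dart counts and speeds can stay as they are.

I don't know how many mice will switch groups, or whether one second suits this box. I'll watch some clips and redo the ranking with 0.5 and 2 s. Since extra time alone adds zone visits, I'll also score equally long dart-free stretches matched for mouse, cue period and starting zone. I'll send both rankings and recommend mice whose route-based assignment holds across margins.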